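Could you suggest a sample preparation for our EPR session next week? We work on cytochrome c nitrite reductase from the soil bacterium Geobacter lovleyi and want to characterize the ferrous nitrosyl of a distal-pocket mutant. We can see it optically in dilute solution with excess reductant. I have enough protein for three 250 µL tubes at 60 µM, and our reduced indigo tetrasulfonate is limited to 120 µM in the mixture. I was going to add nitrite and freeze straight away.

Order some DEANO (diethylamine NONOate), which releases NO at neutral pH. Once turnover has used your dye, any nitrosyl that sheds NO is no longer replaced. Flooding the sample with NO favors rebinding and can raise the signal two- to threefold, approaching one spin per active site.

1. Dissolve DEANO to 20 mM in oxygen-free dilute NaOH, at pH 11 or higher.
2. Set up all three samples anaerobically at pH 7 with enzyme, dye and 2 mM nitrite, leaving room for 22.5 µL. Wait half an hour.
3. Top up one with buffer and freeze it as your baseline.
4. Give each of the others 22.5 µL of DEANO, or 30 equivalents, and cap them.
5. Freeze one anaerobically after 60 minutes and the other after 120.

Immediate freezing would miss most of the product if your mutant is slow. The likely bottleneck is release of the proximal ligand, which draws the reduction along.

I cannot promise that this transfers to your protein. Look for stronger signals with similar line shapes, agreement between the later tubes, and a spin count near the enzyme concentration.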